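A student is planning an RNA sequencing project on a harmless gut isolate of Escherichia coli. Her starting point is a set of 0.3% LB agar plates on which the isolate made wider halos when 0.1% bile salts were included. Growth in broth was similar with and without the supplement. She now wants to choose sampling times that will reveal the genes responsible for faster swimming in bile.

Sequencing now could attach genes to a speed increase that never happened. Even 0.1% bile salts can soften this agar, letting unchanged cells spread farther. Evidence is limited, so compare bead sinking in sterile gels.

Establish the phenotype first. Grow cells to mid-log phase with and without bile, wash gently, immediately inoculate identical bile-free plates, and measure early. This removes the gel difference, but a response may fade after washing. Therefore, also film cells kept in each broth, and let their swimming speeds decide whether there is an increase to explain.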